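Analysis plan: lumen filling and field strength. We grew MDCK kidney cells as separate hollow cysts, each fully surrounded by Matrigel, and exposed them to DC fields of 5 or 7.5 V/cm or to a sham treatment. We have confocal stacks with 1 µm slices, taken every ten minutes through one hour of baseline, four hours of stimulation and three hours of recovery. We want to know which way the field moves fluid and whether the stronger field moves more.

We will divide each lumen's volume by its own baseline mean and compare the resulting curves directly with the shams. A gain beyond sham will be read as net inward transport. The two field strengths will be compared at the end of stimulation, with independent chambers as replicates.

This reading would be unsafe for domes attached to a monolayer. A DC field makes that sheet migrate, which probably damages the dome's rim and can empty a lumen even while fluid is being transported inward. Such experiments require stalling migration with a titrated PI3K inhibitor and analyzing only domes with stationary surroundings. Our cysts sit separately in gel, with no surrounding sheet and no rim attached to a dish. We will therefore use the untreated recordings without an inhibitor arm or a migration cutoff.

We will inspect the stacks wherever volume drops abruptly and report ruptured cysts separately for each condition, since a burst does not indicate outward transport. Recovery curves will show how far the volume change reverses.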